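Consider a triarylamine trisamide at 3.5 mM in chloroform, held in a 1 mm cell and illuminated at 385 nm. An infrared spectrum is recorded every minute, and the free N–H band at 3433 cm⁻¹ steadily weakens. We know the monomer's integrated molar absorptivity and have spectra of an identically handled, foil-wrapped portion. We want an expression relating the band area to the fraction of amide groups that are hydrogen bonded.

Begin with the Beer–Lambert law. If a fraction f of N–H groups absorbs as free groups, the area is A = fcℓε, for total concentration c, path length ℓ and monomer absorptivity ε.

Groups leave this band by hydrogen bonding, with fraction b, or through oxidation effects without bonding, with fraction m. Since f + b + m = 1,

α = 1 − A/(cℓε) = b + m.

Before illumination m is zero, so α estimates b. Afterwards m is unknown, leaving

b ≤ α and Δb ≤ α − α(dark).

Could we replace m with the radical fraction r? No, because radical cations apparently draw neutral molecules into mixed-valence aggregates. With r at a few percent, m may be several times larger and explain the entire change. We therefore report the bounds, quoting r from EPR separately.

Establishing that b rose takes independent evidence. Bands near 3200 and 1566 cm⁻¹ cannot supply it, since oxidised species absorb there. We need growth at 3290 and 1655 cm⁻¹ beyond the wrapped portion, corroborated by prompt scattering. These assignments have limited support, so check that 1566 cm⁻¹ tracks r over time.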